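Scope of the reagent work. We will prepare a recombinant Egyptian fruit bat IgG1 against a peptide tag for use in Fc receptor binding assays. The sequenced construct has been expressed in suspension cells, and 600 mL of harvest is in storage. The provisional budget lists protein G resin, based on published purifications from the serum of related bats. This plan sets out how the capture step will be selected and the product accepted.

The budgeted resin will not be bought on serum evidence alone. A polyclonal preference can conceal useful binding by an individual subclass: black flying fox IgG1 binds protein A even though flying fox serum IgG favours protein G. Extending that to another bat is a prediction requiring confirmation.

Selection will begin with an alignment against human IgG1, scoring each resin's contact positions where CH2 meets CH3. Broad conservation of the protein A site, allowing a few substitutions, will trigger a small trial on that resin, which typically permits milder elution.

The trial column will be underloaded, washed with 25 mM Tris, 25 mM NaCl, pH 7.4, and eluted with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Prompt neutralisation and transfer to PBS will follow.

Capture will be judged from heavy chain in the input, unbound and eluted fractions, disregarding free light chain. Substantial unbound intact IgG will justify purchasing protein G. Acceptance requires reduced bands near 50 and 25 kDa, a size-exclusion peak matching human IgG1, and tag binding detected with a secondary validated on this construct.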